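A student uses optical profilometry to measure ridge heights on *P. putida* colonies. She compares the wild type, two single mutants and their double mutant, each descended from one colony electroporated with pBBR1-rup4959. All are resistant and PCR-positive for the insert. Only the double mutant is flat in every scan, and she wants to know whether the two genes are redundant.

**1. Why do the scans not yet establish redundancy?**

They all describe descendants of one transformant. Electroporation has been reported to rearrange this plasmid, and a copy lacking cyclase activity can keep both its marker and its PCR target. Rescanning cannot distinguish that accident from a genetic interaction.

**2. How should she build the strains?**

She should use triparental mating, combining each recipient with an *E. coli* donor and a pRK600 helper, because conjugation was not seen to cause the damage. Alongside empty-vector controls, she should streak at least 50 exconjugants per genotype, tally their morphologies after 48 hours at 30°C, and scan each type.

**3. What would justify her interpretation?**

Rearrangement is known only from one laboratory, at an unstated frequency, so she must test her own clone. She should sequence its entire plasmid, cure the strain without selection, confirm the loss, and mate the original construct back in. If another 50 exconjugants all wrinkle, the earlier plasmid was probably defective. If they remain flat with intact plasmids, and restoring either gene rescues wrinkling, redundancy is supported.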